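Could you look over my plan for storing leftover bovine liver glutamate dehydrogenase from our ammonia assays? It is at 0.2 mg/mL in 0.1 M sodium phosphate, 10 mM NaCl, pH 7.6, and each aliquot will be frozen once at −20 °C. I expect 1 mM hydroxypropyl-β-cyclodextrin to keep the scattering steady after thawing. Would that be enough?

No. Expect a steady trace with almost all your enzyme precipitated, because the aggregates have already formed and simply stopped growing. Although submillimolar doses help certain proteins, yours needs 75 mM of this cyclodextrin, or 50 mM sorbitol.

Judge recovery by centrifuging a thawed aliquot and reading the supernatant at 280 nm. The fraction lost is 1 − A/A₀, with A from that supernatant and A₀ from a matched aliquot that was never frozen.

Freeze your stock in 50 mM sorbitol, and verify recovery, size and activity when you thaw it.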